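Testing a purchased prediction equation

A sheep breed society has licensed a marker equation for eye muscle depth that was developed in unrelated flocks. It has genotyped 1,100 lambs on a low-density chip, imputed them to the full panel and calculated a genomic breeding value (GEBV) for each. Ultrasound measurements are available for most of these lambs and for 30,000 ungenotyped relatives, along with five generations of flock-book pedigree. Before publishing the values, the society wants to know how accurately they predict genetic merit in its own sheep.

Estimate the GEBV's residual variance, and its residual covariance with the phenotype, when fitting the two together by bivariate REML. A sum of marker effects is fully heritable in theory, but genotyping, imputation and parentage errors add variation that does not follow the pedigree. Estimated GEBV heritability can be as low as about 0.4.

First fit GEBV = mean + animal + residual, and check parentage, sample identity and imputation if heritability is clearly below one. Then fit it jointly with depth = fixed effects + animal + residual. Give the animal effects covariance G ⊗ A, where G is unstructured and A is the pedigree relationship matrix. Accuracy is cov(a,g)/√[var(a) × var(g)], with a and g the additive effects for depth and GEBV. Report it with GEBV heritability and both standard errors.

Fixing the residual at zero counts noise as genetic variance, which should reduce accuracy by about 30% at a heritability of 0.5. Omitting a positive residual covariance should inflate it. These expectations rest on theory, so run the constrained model as a sensitivity check. Adopt it only if the freely estimated residual variance converges to zero.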